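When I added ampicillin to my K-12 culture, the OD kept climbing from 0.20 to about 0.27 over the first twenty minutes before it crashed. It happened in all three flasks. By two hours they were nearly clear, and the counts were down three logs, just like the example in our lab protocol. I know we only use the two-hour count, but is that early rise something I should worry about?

No, that rise is normal. Ampicillin blocks cell wall cross-linking but leaves protein synthesis running, so the cells keep gaining mass and elongating until their weakened walls give way. OD follows mass, and going from 0.20 to 0.27 in twenty minutes is simply a little under half a doubling before lysis takes over.

With three flasks agreeing and the expected three-log kill, you can use your two-hour counts as they are. Just keep adding the drug at the same OD and growth stage each time, since the speed of lysis depends on how fast the cells are growing.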